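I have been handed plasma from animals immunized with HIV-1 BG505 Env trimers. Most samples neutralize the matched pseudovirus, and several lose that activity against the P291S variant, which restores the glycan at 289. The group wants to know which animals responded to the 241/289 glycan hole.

I can't tell yet, because P291S also blocks neighboring C3/V4 antibodies. I'll compare the parent with separate 241, 289 and 465 knock-ins and with C3/V4 mutants. Loss at 241 with C3/V4 mutants tolerated supports the hole, pending a footprint to exclude fusion-peptide antibodies. Loss at 357–360 or 396 means only "C3-region." Additional dependence on glycans 339/392, with 241 tolerated, supports guinea pig-type C3/V4. Additional T465N loss, with 241 and 289 largely tolerated, supports C3/465, although T465N's ability to separate these two is unproven. P291S loss alone stays unresolved.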